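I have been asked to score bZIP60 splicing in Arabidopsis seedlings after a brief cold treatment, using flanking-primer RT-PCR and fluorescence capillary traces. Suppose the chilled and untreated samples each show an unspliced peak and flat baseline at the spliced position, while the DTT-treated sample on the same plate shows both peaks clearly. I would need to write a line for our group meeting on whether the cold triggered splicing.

I should report that no splicing was detected and use the traces as they are. This assay can give a faint spliced-size peak without any splicing, even from genomic DNA, so a small bump would need comparing with that background before I believed it. Here, though, the chilled samples have no peak, which leaves nothing to subtract. The DTT sample shows that the assay can pick up the spliced product. I will write that this cold treatment gave no detectable bZIP60 splicing and that the positive control worked.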